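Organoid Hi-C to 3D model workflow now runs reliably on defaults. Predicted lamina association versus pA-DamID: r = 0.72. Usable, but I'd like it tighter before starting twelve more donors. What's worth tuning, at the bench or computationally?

An r of 0.72 is already good for Hi-C alone, so I'd spend about a week on existing data before changing the bench protocol.

1. Find your ceiling by correlating pA-DamID replicates at the model's resolution, after Dam normalisation. If they agree at only 0.7 to 0.8, another replicate may help as much as tuning.
2. Check how many interchromosomal contacts become restraints, since the many rare ones together drive radial position. If your software has a probability cutoff, step the interchromosomal one down to about 0.002 for 1,000 structures at 200 kb, as even 0.008 can discard contacts you need. Other setups or noisy libraries may need a different value, so judge by pA-DamID agreement, since violations ignore omitted contacts.
3. Use measured nuclear dimensions from about 50 nuclei. Organoid nuclei are often elongated, and a default sphere misplaces the lamina.
4. Tune the readout. Compare mean distance to the envelope with the fraction of structures placing each locus near it, trying shells of 200 to 750 nm and at least 1,000 structures.
5. At the bench, remove dead cells and luminal debris and keep nuclei intact, because random ligation creates false trans contacts. Split one harvest between both assays to match cell composition and differentiation.
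6. Downsample your reads by half. Sequence deeper only if the correlation drops appreciably.

Tune on half the chromosomes and score on the rest, ideally confirming in a second donor. Compare against the compartment eigenvector alone to see what modelling adds. If gains are below about 0.02, keep the defaults and start the donors, with frozen settings and a shared reference sample in each batch.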